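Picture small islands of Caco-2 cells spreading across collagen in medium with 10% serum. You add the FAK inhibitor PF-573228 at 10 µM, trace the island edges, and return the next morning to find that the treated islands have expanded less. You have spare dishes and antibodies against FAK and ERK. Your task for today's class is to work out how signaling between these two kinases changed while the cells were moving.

A quick answer, that less migration means less ERK phosphorylation, may well have the sign backward. Even the cautious answer, that serum will hold ERK steady, leaves out a possibility. In these cells, phospho-ERK can overshoot within the first hour and stand at roughly twice control a day later, while FAK phosphorylation is down.

So use those spare dishes. Harvest drug and vehicle together at one hour, and again at 24 hours, since neither time can stand in for the other. Probe both kinases. Divide phospho by total, then divide by the same ratio in the matching vehicle. Make your test two-sided, and let FAK-pY397 decide whether you inhibited FAK.

Why would ERK go up? Lost negative feedback is one untested idea, and an off-target action is another. You would need several doses and an unrelated inhibitor or knockdown before arguing for feedback.

And please remember that laboratories get different answers in different systems. FAK inhibitors can also lower phospho-ERK or leave it alone. Whenever you change cells, measure both times again.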